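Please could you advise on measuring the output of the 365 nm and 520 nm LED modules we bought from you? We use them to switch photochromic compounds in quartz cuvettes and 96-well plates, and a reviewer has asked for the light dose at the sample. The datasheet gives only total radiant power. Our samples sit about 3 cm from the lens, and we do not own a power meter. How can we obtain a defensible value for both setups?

We recommend chemical actinometry, which needs only a spectrophotometer and measures the photons entering your actual sample. Calculating from total radiant power is too uncertain at 3 cm.

At 365 nm, use 6 mM potassium ferrioxalate in 0.05 M sulfuric acid, handled under red light. Irradiate for several short times, keeping conversion below 10%, and include a dark control. Develop with phenanthroline in acetate buffer and read at 510 nm (absorption coefficient 11,100 per molar per cm). Divide the moles of iron(II) formed per second by the quantum yield, about 1.2, and the fraction of light absorbed to obtain photon flux.

Ferrioxalate absorbs poorly at 520 nm, so use Reinecke's salt there, correcting for incomplete absorption. Alternatively, borrow a calibrated photodiode meter, which is quicker and covers both wavelengths. Place it at the sample plane behind an aperture of known area.

Measure the cuvette and plate separately, with your usual volumes, distance and drive current, after the LEDs have warmed up. Include centre, edge and corner wells, as illumination can vary considerably.

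To convert photon flux to power, multiply by 328 kJ per mole at 365 nm or 230 at 520 nm. Dividing by illuminated area and multiplying by exposure time gives the dose. Report it in J/cm², with the method, geometry and spread of three replicates.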